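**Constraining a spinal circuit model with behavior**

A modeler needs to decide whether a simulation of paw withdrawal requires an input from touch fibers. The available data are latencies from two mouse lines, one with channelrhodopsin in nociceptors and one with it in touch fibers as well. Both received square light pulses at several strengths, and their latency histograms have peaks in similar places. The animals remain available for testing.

The customary approach is to fit the pulse latencies and discard any input that fails to improve the fit. Its weakness is that all those observations come from abrupt, synchronous activation. An input that seems dispensable there may matter when fibers are recruited gradually.

Before simplifying the model, vary the stimulus time course. Drive a fixed source according to I(t) = Imax × t/(15 s), choosing a common Imax that gives the faster line latencies near 1–2 s. Obtain a minimum of seven ramps from each mouse, counterbalanced with pulses and separated by at least two minutes. Terminate illumination at withdrawal, and enter nonresponses as censored observations.

Require the model to reproduce the cumulative latency distributions for both waveforms, along with per-mouse ramp medians and coefficients of variation (SD/mean). Matching only a group average would miss a line whose individuals respond erratically.

A difference under ramps would not prove that touch inhibits nociception. That explanation remains untested, and opsin desensitization complicates the picture. Few lines have been examined, so any separation must be measured directly.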